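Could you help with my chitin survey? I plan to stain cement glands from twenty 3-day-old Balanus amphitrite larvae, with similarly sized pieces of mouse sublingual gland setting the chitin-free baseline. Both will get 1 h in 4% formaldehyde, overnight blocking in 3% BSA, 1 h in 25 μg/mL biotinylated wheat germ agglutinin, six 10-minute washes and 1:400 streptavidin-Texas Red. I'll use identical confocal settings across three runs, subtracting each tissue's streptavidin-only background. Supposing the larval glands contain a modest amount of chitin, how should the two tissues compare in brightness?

The comparison depends on what each reagent binds in each tissue. Wheat germ agglutinin recognises the N-acetylglucosamine of chitin, but it also binds N-acetylglucosamine and sialic acid on glycoproteins. The mouse sublingual gland consists largely of mucous acini packed with heavily sialylated mucin. Although it has no chitin, it offers a dense, multivalent lectin target. To serve as a baseline, it would have to bind much less lectin than a modest chitin deposit does, which is unlikely when mucin fills most of its secretory cells.

The handling will not remove this signal. Formaldehyde retains much of the intracellular mucin and leaves its sugars available. BSA blocks nonspecific protein adsorption without masking those sugars, and six washes remove free lectin while leaving multivalently bound lectin in place. Without permeabilisation, staining may favour cut faces and outer cells in both tissues, but exposed mucin and cell surfaces will still label.

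Streptavidin can also bind endogenous biotin, and fixation adds some autofluorescence. The streptavidin-only subtraction deals with both of these. It cannot correct for lectin bound to mucin, because that control contains no lectin.

The mouse gland should therefore stain strongly, probably as brightly as the larval glands or more so, although the exact ratio cannot be predicted. Using it as the zero would make real larval chitin appear absent or even negative. A better baseline is matched larval glands digested with protease-free chitinase, compared with buffer-treated glands, with a known chitin sample confirming digestion. A labelled chitin-binding domain would provide a more selective second probe. Succinylated WGA avoids sialic acid binding but still recognises other N-acetylglucosamine-bearing glycans, so the chitinase-sensitive signal is the part to attribute to chitin.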